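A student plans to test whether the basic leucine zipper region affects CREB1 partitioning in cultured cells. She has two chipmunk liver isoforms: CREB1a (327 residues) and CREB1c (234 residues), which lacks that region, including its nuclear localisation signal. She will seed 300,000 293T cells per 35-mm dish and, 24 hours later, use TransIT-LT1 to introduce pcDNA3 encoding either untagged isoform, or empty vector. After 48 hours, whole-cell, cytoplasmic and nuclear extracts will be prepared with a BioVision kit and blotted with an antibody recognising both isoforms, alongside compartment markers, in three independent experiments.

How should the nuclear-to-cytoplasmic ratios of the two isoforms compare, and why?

I start with both proteins being made in the cytoplasm. CREB1a has a signal for active import, and its basic leucine zipper lets it dimerise and bind DNA, retaining it in the nucleus. CREB1c has neither advantage, and without the zipper it should not ride in with endogenous CREB. At roughly 25 kDa it can still diffuse through nuclear pores, but it can also leak out during fractionation. That leakage would exaggerate its cytoplasmic share without reversing the comparison.

Could overexpression in human kidney cells mislead me? Excess CREB1a might saturate import or binding sites and raise its cytoplasmic signal. To erase the difference, though, both import and retention would have to become almost irrelevant. This region and the import machinery are highly conserved among mammals, so I expect the exact ratios to differ from liver, but not their order.

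At the blot, endogenous human CREB1 may run with untagged CREB1a and add nuclear signal. The empty-vector lanes show that contribution, which should be small beside the overexpressed protein, and CREB1c runs separately.

I therefore expect a clearly higher nuclear-to-cytoplasmic ratio for CREB1a, because the region supplies both nuclear import and retention. CREB1a should be predominantly nuclear, while CREB1c should be largely cytoplasmic in the extracts, probably with some nuclear signal from passive entry.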